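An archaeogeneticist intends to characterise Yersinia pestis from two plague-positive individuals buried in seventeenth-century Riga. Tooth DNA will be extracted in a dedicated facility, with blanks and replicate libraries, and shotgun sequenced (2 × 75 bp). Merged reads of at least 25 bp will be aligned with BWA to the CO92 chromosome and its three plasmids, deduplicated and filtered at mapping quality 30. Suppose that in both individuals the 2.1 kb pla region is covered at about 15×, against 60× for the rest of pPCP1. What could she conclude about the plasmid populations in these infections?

In shotgun sequencing, depth roughly tracks the number of copies of a sequence, so all uniquely mappable parts of one plasmid should have similar coverage. A mapping-quality filter does strip reads from repeats, such as the IS100 element on pPCP1, but the pla region is unique within this reference. Nor is its base composition extreme enough to make a fourfold loss across 2.1 kb likely, and there are no capture baits to bias recovery.

She could therefore conclude that each infection most likely contained two forms of pPCP1, one intact and one lacking the pla region. Both forms contribute to the 60× backbone coverage, but only the intact one contributes to the 15× over pla, so roughly a quarter of the copies carried pla and three quarters lacked it. Reads spanning the deletion junction, alongside reads crossing the intact boundaries, would confirm this. Because extraction pools many bacteria, she cannot tell whether the two forms shared cells or occupied separate subpopulations, and coverage alone does not establish any change in virulence.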